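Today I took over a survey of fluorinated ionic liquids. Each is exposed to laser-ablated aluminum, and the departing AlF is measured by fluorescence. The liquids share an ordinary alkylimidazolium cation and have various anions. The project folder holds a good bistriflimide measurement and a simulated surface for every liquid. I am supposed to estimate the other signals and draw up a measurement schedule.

What I need first is a measured response for every anion. Multiplying the reference by relative fluorine exposure, even with a factor of two for chemistry, could leave me badly short of time. Anions with similarly accessible CF₃ groups can differ over tenfold in yield.

My provisional ratios to bistriflimide will be r = 0.07–0.10 for triflate and r = 0.9–1.3 for tetrafluoroborate. Any other anion gets a pilot sensitive enough to find less than a tenth of what exposure predicts. Strong coordination would make me wary, although aluminum capture remains an unproven explanation.

Each slot then lasts the reference time divided by r for signal shot noise, or divided by r² for background noise. I will start weak liquids at high fluence, alternate with the reference at that fluence, and integrate over delay up to the onset of wall returns. A surprisingly faint sample calls for an independent batch, verified by proton and fluorine NMR.

The evidence covers few liquids and one apparatus, so my own ratios will replace these as they arrive.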